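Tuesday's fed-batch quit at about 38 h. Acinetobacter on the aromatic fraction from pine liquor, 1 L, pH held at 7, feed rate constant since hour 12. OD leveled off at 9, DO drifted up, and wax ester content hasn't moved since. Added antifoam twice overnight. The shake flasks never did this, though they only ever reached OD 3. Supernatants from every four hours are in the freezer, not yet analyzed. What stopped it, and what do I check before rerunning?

My best bet is that aromatics built up to inhibitory levels. Rising DO means respiration fell, and continuous feeding accumulates whatever the strain cannot use, well beyond what your flasks saw. The fix is a slower feed, or pulses triggered by DO rises, with further cleanup of the fraction if unusable compounds dominate.

Next is nutrient exhaustion, since a medium sufficient for OD 3 may run out at 9, which would also leave aromatics accumulating. Nitrogen limitation alone usually increases wax esters, so suspect magnesium, iron or other trace metals and supplement those. Failed feed delivery is less likely, as starving cells normally consume their wax, but check the bottle weight and tubing. Antifoam is only worth pursuing if the stall closely followed an addition.

Run the supernatants and feed on HPLC, and assay ammonium and phosphate. Peaks climbing before growth slowed suggest inhibition, a nutrient disappearing first suggests limitation, and no usable substrate suggests underfeeding. If the fraction was extracted at low pH, check how much base neutralized it. Well over one equivalent per aromatic acid suggests other acids came along, adding salt that may also inhibit.

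Then inoculate fresh cells into filtered 40 h supernatant: untreated, with complete minerals, with acetate, and diluted fourfold in fresh medium. Rescue by minerals means deficiency, by acetate means carbon shortage, and only by dilution means toxicity or excess salt.

If that is inconclusive, rerun with triple the magnesium and trace elements and pulsed feeding, pausing whenever a pulse fails to pull DO down.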